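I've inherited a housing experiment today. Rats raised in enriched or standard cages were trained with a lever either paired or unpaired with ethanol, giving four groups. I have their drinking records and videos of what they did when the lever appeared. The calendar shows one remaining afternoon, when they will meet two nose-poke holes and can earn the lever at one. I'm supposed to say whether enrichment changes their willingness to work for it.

One afternoon could leave both housing conditions looking indifferent. Ethanol cues may reinforce poking detectably only in some later sessions, and only in lever-engaging sign-trackers. I'll identify those from the videos and run four daily unrewarded tests, following paired-minus-unpaired differences in active-minus-inactive pokes within each housing condition.

I can't count on a quick habituation to rescue day one, and exploration of the holes isn't a proven cause. Other laboratories commonly get food-cue effects in one session, describing no habituation. With the delay resting on one laboratory's work, I'll check whether our rats show it.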